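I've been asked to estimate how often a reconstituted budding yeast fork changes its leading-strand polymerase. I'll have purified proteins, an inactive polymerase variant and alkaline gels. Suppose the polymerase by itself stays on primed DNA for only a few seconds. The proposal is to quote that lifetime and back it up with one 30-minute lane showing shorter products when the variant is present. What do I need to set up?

A quick write-up would claim rapid exchange from two observations that cannot establish it. A polymerase that leaves bare DNA in seconds can stay for minutes beside a helicase. The late lane could also be short simply because the variant takes over vacated primer ends and prevents further extension. I need to find out what these yeast forks do.

The main change is to sample throughout the reaction. I'll assemble forks, wash away free protein, and start them with no added polymerase, with several doses of the variant, or with matching doses of active enzyme. The first condition tells me how long the resident works when left alone. I'll also add variant before assembly in one tube, where it should inhibit.

Normal early growth followed by the same plateau at every dose would suggest replacement after the resident leaves. Immediate shortening that deepens with dose would point toward displacement. If products lengthen, I'll test the variant on the helicase alone.

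I'll report displacement only if challenged forks stop sooner than the washed, unchallenged ones.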